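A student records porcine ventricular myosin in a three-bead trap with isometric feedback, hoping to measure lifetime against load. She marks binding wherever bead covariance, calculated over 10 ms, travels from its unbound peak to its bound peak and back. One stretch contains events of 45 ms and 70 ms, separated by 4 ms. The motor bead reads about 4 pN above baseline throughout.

Force stays at 4 pN between the events. What does that suggest?

Myosin probably never let go. Under feedback, covariance can briefly reach its unbound peak during an attachment.

How should she score this stretch?

She should count one 119 ms attachment. Before filtering or measuring, she must bridge every gap that is both under two windows (20 ms) and without a return of motor-bead force to baseline. Otherwise, lifetimes come out too short.

Why not bridge all short gaps?

That would also fuse real rapid rebindings, between which force relaxes.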